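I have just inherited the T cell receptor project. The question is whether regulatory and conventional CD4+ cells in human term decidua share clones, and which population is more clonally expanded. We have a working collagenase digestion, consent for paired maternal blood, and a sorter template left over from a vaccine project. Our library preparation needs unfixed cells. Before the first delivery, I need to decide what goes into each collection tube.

I can only count clones that reach a tube, so my main concern is what the gates discard. The old template requires Tregs to be CD127-low, but some decidual Tregs express CD127, and I would undersample their clones. CD26 should separate the lineages better, since it is low on Tregs and present on most conventional cells.

I also mustn't tidy up the conventional gate. PD-1-high FOXP3-negative cells have been called regulatory, but their expression suggests expanded conventional effectors. Dropping them could remove the very clones I'm looking for.

1. I'll stain for viability, CD3, CD4, CD25, CD26 and CD127, then plot CD25 against CD26 within live CD4+ T cells.
2. I'll collect CD25-high CD26-low Tregs, whatever their CD127 level.
3. Leaving a gap below that gate, I'll collect CD25-low/intermediate conventional cells. I may record PD-1 and TIGIT, but neither they nor CD127 will exclude anything.
4. For blood, I'll keep CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells.
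5. To place the boundaries, I'll surface-stain an identically digested spare aliquot, fix it, and stain for FOXP3 and Helios. I'll overlay the double-positive cells on the CD25/CD26 and CD25/CD127 plots.
6. For each candidate gate, I'll divide the double-positive cells inside by all cells inside to get purity, and by all double-positive CD4+ cells to get recovery. I'll weigh both across several donors, because purity won't reveal missing Tregs.
7. I'll repeat that stain on a little of each sorted fraction.

The Treg tube may be only about four-fifths double-positive, so apparent clone sharing could reflect contamination. The evidence for these gates is thin, other labs' results are mixed, and suppression by the sorted cells is untested. My own purity and recovery figures will have to show whether CD26 helps here.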